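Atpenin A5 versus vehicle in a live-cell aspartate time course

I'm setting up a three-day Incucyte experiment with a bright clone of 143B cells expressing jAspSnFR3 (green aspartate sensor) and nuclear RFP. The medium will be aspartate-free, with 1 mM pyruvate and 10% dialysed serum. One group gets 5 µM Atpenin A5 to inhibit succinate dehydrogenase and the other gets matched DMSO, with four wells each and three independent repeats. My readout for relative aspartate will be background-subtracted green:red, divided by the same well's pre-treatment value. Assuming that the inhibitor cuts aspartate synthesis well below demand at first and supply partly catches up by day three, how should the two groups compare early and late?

The Atpenin wells should drop clearly below vehicle early, then recover partway by day three, while vehicle stays comparatively steady.

With no aspartate in the medium, consumption drains the pool once synthesis falls. It refills as pyruvate-supported synthesis catches up and slower growth reduces demand.

Could the reporters produce this pattern themselves? The red reference corrects for general expression changes, and baseline normalization removes starting differences between wells. An artefact would need a large, drug-specific shift in pH or relative reporter abundance that then reversed, which is unlikely with long-lived proteins in buffered medium. You can read the dip and recovery as changes in relative aspartate.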